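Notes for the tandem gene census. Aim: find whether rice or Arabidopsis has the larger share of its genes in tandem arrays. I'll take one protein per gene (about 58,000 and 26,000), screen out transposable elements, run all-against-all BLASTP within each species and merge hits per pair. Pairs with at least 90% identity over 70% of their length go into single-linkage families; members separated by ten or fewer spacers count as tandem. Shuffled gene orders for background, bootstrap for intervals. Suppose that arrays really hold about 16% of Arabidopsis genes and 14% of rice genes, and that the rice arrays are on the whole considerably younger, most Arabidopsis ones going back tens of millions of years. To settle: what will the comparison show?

I'm trying to resolve a gap of only two percentage points, so I need to ask whether my filters recover tandem genes equally well in both species.

The spacer limit is arbitrary, but most tandem copies sit next to each other or only a few genes apart. Ten is generous, and with transposable elements removed and a shuffled background, I expect it to matter relatively little.

The identity cutoff worries me much more, because it acts as an age limit. Roughly, 90% protein identity allows 0.05 nonsynonymous substitutions per site. If those accumulate at a quarter of the synonymous rate, that means a synonymous distance near 0.2, or very roughly 7 to 15 million years at typical plant rates. Most Arabidopsis arrays here are older than that, so apart from highly conserved or gene-converted copies, they will be scored as unrelated neighbours. Single linkage cannot rescue them when no pair passes. The younger rice arrays will survive much more often.

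How unequal must recovery be to flip the order? Rice only needs to retain 16/14, or about 1.14 times, the fraction that Arabidopsis does. The stated age difference should comfortably exceed that. Purely as an illustration, recovering half in rice and a quarter in Arabidopsis would give 7% against 4%. Shuffling cannot restore missed families, and the bootstrap would just put tight intervals around biased values.

So I expect the comparison to show rice with the larger share, reversing the true order, with both figures too low. I would really be measuring recent tandem duplication. For the full census, I'd build families with a permissive threshold, such as an E-value of 1e-10 and about 30% identity, keeping the coverage requirement. I'd then plot tandem share against identity cutoff and use synonymous distances to report young and old arrays separately.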